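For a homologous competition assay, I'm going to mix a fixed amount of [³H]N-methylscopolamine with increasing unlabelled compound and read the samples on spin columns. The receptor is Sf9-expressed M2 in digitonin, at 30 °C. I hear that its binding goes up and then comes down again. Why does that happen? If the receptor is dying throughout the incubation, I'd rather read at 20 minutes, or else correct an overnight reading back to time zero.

The cause is unresolved, but continuing death of the whole receptor population doesn't fit. After peaking near 20 minutes, binding falls only as far as a nonzero level, where it remains from 9 until 21 hours. Sites might slowly convert to lower affinity, or a fragile fraction might be lost early and leave the rest intact. Neither has been demonstrated.

Your choice is the same under both explanations. Competition analysis needs a settled reading, which the plateau supplies and the peak does not. Extrapolating back to zero would impose a continuing decay that the binding doesn't show. Nor will five dissociation half-lives justify an early stop, since that calculation presumes one-step binding, and the overshoot occurs here despite a single-exponential off-rate.

Mix labelled and unlabelled ligand first, using about 3 nM tracer and a competitor range from 0.1 nM to 10 µM. Add receptor, keeping tracer depletion below a tenth, and incubate for 15 hours at 30 °C before spinning. Fit the curve and calculate Kd = IC50 − tracer concentration, expecting roughly 10 nM. Use those 15-hour readings without a decay correction, and report the resulting capacity as apparent.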